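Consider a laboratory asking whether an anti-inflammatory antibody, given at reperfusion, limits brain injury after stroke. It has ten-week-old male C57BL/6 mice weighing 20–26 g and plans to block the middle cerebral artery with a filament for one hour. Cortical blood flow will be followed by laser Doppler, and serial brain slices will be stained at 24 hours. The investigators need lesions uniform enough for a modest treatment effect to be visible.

The most consequential decision is to preserve flow in the common carotid. Conventional technique interrupts it to intensify ischemia. Yet approximately one C57BL/6 mouse in two has no basilar contribution to the posterior cerebral artery, and interruption can add the hippocampus and thalamus to the infarct, nearly doubling it. Two further measures must accompany the open carotid. A short coating keeps the filament from obstructing the posterior artery's origin, and a pterygopalatine ligature limits collateral perfusion.

With the mouse anesthetized, the surgeon passes a thread around the tip of the hyoid, where the stylohyoid attaches, and applies light rostral traction. The occipital artery is ligated and severed. Drawing the posterior belly of the digastric sideways reveals the pterygopalatine artery and helps protect adjacent nerves. The external carotid is doubly ligated distally and transected between the knots, and the pterygopalatine artery receives a releasable tie.

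While taut sutures on the stump prevent bleeding, a filament 0.23 mm in diameter, coated for 1.5 mm, is inserted. It is advanced until cortical flow falls abruptly and is then fastened at the stump. Both common and internal carotids remain unobstructed by ties or clips. Flow should decline by more than 80%, and a smaller decline calls for checking filament placement and the pterygopalatine knot. Sixty minutes later the filament is withdrawn, the stump closed, and the knot released.

The edema-corrected infarct percentage is 100 × (contralateral hemisphere volume − surviving ipsilateral volume) / contralateral hemisphere volume, typically about a quarter of the hemisphere. Posterior slices must also be examined, since the probe does not sample that region. Damage there points to an overlong coating or impaired carotid flow.

The technique rests on modest evidence, with mixed results between laboratories. A local pilot should confirm lesion territory and determine group sizes. Females and other strains, weights, or durations require fresh validation.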